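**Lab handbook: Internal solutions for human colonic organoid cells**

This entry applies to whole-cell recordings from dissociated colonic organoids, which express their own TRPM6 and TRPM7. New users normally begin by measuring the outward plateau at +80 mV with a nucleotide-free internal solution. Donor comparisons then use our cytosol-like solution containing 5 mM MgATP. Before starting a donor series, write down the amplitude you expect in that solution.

1. Multiply your nucleotide-free amplitude by 1 / (1 + ([MgATP]/3.2 mM)^1.8). Expect about 30% at 5 mM, because native channels lack the complete insensitivity reported after overexpression.
2. Allow for as little as 10% if TRPM6 is scarce. It provides only twofold protection, shifting the IC50 from about 1.5 to 3.2 mM.
3. Use 1–2 mM if signal size matters most, since roughly 70–90% should survive.
4. Interleave both solutions at matched free Mg2+, and refit if the ratio disagrees. These constants come from mouse trophoblast stem cells and may differ in colon.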